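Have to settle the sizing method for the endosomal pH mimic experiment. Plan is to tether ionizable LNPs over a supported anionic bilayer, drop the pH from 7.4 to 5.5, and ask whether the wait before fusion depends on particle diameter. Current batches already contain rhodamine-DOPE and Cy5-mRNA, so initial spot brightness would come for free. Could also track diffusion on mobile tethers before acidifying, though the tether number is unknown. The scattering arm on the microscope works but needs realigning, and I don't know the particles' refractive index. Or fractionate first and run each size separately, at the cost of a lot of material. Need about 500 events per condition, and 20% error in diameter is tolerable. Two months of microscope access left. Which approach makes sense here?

Use the initial rhodamine brightness, calibrated against the size distribution of the same batch. It sizes every particle you watch fuse, costs no extra material, and should meet your tolerance, since 30% intensity noise gives only 10 to 15% error in diameter.

Before acidifying, average about ten low-power frames at pH 7.4, subtract background and correct for uneven illumination and, in TIRF, field decay. Match the median intensity to the median diameter from NTA or cryo-EM, then scale diameter with the cube root of brightness. Premixed rhodamine-DOPE tends to report volume, probably because the anionic dye is drawn inside with the mRNA during acidic mixing. This may not hold for every ionizable lipid, so compare distribution widths to check that the cube root fits better than the square root. For particles within threefold of median brightness, that choice changes diameter by at most about 20%, and it never changes their size order. Avoid sizing from Cy5, because loading varies between particles.

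The main thing to check is energy transfer from rhodamine to Cy5, which makes heavily loaded particles look small. Bleach Cy5 in a spare field and see whether rhodamine rises. If the increase varies by more than about 20 to 30% between spots, make a batch with less labelled mRNA. If your rhodamine is concentrated enough to self-quench for fusion detection, check the calibration on two batches of different size.

I'd spend the first week on those checks, then collect your 500 events across at least three preparations. Include a little fluorescein to time the pH drop in each field, and keep particles that never fuse as censored observations when comparing waiting times across three or four size bins. Confirm that fusion is detectable in the dimmest bin, since missed events could create a false size dependence.

If brightness fails validation, fall back on two or three coarse fractions, which would also be a good way to confirm a positive result. Diffusion is ambiguous without the tether number, and scattering would cost alignment time while still needing calibration, so neither is a good use of your two months.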